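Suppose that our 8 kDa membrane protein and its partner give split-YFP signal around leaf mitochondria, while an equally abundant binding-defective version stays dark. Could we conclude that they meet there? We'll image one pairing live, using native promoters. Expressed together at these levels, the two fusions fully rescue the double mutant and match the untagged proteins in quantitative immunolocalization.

Chance reassembly of YFP is the usual objection, but your dark control would answer it. More interesting is your reliance on one heavily tagged pair, since labels can alter their carriers, sometimes only in combination. A tag reportedly reverses one yeast mutation's effect on cell division, for unknown reasons.

With tiny membrane proteins, fragment assignment, tagged end and expression can each change which organelles glow, so both pairings normally need imaging against every marker. But that error requires fusions whose targeting is disturbed. Yours go where the native proteins go, together and at your working levels.

Proceed with your single pairing and a mitochondrial marker. Given that result, report that the proteins associate at mitochondria.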